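A mouse with spinal cord compression takes short steps with its paws spread wide. It looks weak, yet it may outswim a mouse with a tidier gait. Greater pain sensitivity probably makes it guard its steps.

A volunteer keeps choosing an option after it stops being the better one. The analysis scores this as exploration, although a strong habit produces the same choices. In each case, having more of a side trait passes for having more of the trait under study.

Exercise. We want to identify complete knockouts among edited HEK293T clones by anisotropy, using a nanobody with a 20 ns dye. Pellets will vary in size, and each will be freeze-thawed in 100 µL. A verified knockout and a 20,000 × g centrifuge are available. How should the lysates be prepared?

Solution. The reading rises with bound target, but also with other restraints on tumbling, which stand in for pain or habit. Large pellets supply more of those restraints, so a true knockout could appear to retain protein and be discarded.

Soluble DNA and RNA are the first suspects, probably through viscosity, and spinning freeze-thaw lysate clear does not remove them. Equalise cell concentrations and lyse with 5 mM MgCl2, without EDTA. Digest with a Benzonase-type nuclease for 90 minutes at 37 °C, then spin. Check on parental cells that the target survives. Subtract each clone's reading with an irrelevant nanobody bearing the same dye, and set the detection threshold from identically digested knockout blanks.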